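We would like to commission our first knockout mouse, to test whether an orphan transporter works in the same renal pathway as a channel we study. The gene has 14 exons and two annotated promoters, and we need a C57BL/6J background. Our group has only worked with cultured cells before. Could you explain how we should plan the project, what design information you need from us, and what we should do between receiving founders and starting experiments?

First check MGI and IMPC for an existing, verified null allele, noting that IMPC lines are usually C57BL/6N. Otherwise, we recommend CRISPR deletion directly in C57BL/6J zygotes, removing an early, essential exon shared by both promoters' transcripts to cause a frameshift. Choose a floxed allele if lethality or effects outside the kidney are likely.

1. Send us the gene ID, kidney transcript data, key domains, available antibodies, channel mouse availability and planned readouts.
2. Arrange animal approval, housing and training before ordering.
3. Breed two or three founders to C57BL/6J, since founders are often mosaic. Sequence the F1 alleles, then backcross again.
4. Intercross heterozygotes for knockouts and littermate controls, and freeze sperm. Confirm protein loss by blotting kidney beside wild type, with an antibody that would detect shorter products. Residual transporter could weaken the phenotype and make double mutants ambiguous.

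Allow about a year before experiments, and longer for the double mutants that test a shared pathway. Plan a dietary challenge, since kidneys often compensate at baseline.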